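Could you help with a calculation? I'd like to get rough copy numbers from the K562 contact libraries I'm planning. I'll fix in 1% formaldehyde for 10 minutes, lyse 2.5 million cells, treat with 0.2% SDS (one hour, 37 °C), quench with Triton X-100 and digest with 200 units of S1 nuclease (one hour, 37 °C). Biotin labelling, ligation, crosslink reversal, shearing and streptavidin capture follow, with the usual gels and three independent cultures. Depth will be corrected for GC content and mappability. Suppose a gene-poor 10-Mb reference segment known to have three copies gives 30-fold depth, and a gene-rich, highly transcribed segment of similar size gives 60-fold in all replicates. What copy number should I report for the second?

If depth is proportional to the amount of DNA present, the reference gives 10-fold depth per copy, and 60-fold corresponds to six copies.

The question is whether the two segments yield reads equally well. Reads in a contact library come from places that were cut and ligated, and you are comparing active chromatin with a probably more compact reference. If S1 reached the active segment more easily, it would inflate your estimate, and replicates would share the bias. For three copies to look like six, however, the yield per copy would have to double across the whole 10 Mb after correction.

That is unlikely with this preparation. An hour in 0.2% SDS removes much of the uncrosslinked protein and loosens chromatin before the enzyme arrives, reducing native differences in accessibility. S1 can then cut between nucleosomes in both kinds of chromatin, and a large resistant fraction would appear as high-molecular-weight DNA on your digestion gels. Open promoters and enhancers may still give local peaks, but they occupy little of the sequence. As a rough illustration, threefold recovery over an extra 3% of the segment would raise its mean depth by only 6%. Single-stranded transcription bubbles occupy far less. Gene density and openness also correlate with GC content, so your correction should absorb part of any broader trend.

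Some residual bias could blur the distinction between neighbouring high copy numbers, such as five and six, but that is within the precision you are asking for. Regional gains are also plausible in K562, which is near-triploid and heavily rearranged.

The calculation is 3 × 60/30, so report approximately six copies per cell, as a depth-based average across the segment.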